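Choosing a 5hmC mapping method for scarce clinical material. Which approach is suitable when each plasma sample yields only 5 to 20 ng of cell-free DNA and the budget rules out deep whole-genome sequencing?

I'd use 5hmC-Seal (nano-hmC-Seal). It is well established for 1 to 10 ng of cell-free DNA, and enrichment keeps sequencing affordable, although it gives relative regional signal rather than single-base percentages.

1. Spin EDTA plasma twice within a few hours of collection, and check the extracted DNA for leukocyte genomic contamination.
2. Use the same input throughout, such as 5 ng, with unmodified, 5mC and 5hmC spike-ins.
3. Ligate adapters, ideally with UMIs, without shearing.
4. Label with T4 beta-glucosyltransferase and UDP-azido-glucose, then DBCO-biotin, allowing one to two hours at 37 °C for each.
5. Capture on streptavidin beads, wash stringently and amplify for about 12 to 14 cycles. Never amplify before capture, because PCR erases the mark.
6. Sequence 20 to 30 million read pairs per sample and count over gene bodies and enhancers.

If you already know the loci and need base resolution, choose ACE-seq or a similar enzymatic conversion with targeted capture. Bear in mind that 5 ng is only about 1,500 genome copies, which limits precision at each site. I'd avoid oxidative bisulfite, which destroys too much DNA, and hMeDIP, which is noisy at this input.

Pilot on pooled plasma first, and balance cases and controls across batches.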